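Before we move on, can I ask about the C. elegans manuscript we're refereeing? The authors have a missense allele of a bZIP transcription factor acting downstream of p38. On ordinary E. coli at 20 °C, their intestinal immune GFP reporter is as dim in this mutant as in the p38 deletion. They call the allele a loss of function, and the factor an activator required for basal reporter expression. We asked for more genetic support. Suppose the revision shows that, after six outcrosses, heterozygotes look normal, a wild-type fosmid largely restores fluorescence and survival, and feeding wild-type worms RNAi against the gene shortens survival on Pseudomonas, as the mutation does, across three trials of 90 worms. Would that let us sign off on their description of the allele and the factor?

Six outcrosses make an unlinked background mutation unlikely, and fosmid rescue points to the right locus, so I'm reasonably content about gene identity. Three trials of 90 worms should also be adequate for survival. What I'm less sure of is the step from recessive and rescuable to loss of function.

That inference works best when a protein does one job and the mutation removes it. Here I have a missense change in a dimerising factor regulated by a kinase, and such factors can repress in one state and activate in another. Suppose this one represses until p38 switches it. A mutant unable to respond would remain a repressor and be as dim as the p38 deletion. Wild-type protein could compete with it for partners or DNA, giving normal heterozygotes and rescue, especially from a multicopy array. Yet removing the factor would relieve repression, and basal fluorescence could be substantial.

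Does the RNAi exclude that? It would help greatly if it dimmed the reporter, but they have scored survival on Pseudomonas. Worms lacking a switchable factor could die early because they cannot induce defences, whatever their basal expression. So both models predict every result in the revision, and nobody has yet looked at the reporter on E. coli with the protein removed. I can't say the repressor model is right, but it would reverse their description, and it is easy to test.

I'm confident we shouldn't sign off yet. I'd accept that the gene supports pathogen resistance, and ask for reporter measurements on E. coli at 20 °C in a deletion null, alongside the existing RNAi applied to the missense mutant. A dim null and a mutant that stays dim would support their wording. A brighter null, or fluorescence restored by knockdown, would indicate that the allele actively represses.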